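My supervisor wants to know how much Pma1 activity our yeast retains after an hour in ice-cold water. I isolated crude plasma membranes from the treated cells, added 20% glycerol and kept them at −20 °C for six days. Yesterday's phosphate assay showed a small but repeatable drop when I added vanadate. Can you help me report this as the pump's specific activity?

Such a drop can arise without measurable Pma1 activity. Starvation removes around four fifths, frozen storage at least roughly halves the rest despite glycerol, and oligomycin-sensitive ATPases still respond to vanadate.

Repeat the treatment and assay the membranes unfrozen that day, beside an unstarved control. Measure the decreases caused separately by 400 µM vanadate and 40 µM oligomycin, then subtract the second from the first. Report that difference per minute per milligram, or "undetectable" if it lies within replicate scatter. Losses may differ in your strain, so retest a portion after freezing.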